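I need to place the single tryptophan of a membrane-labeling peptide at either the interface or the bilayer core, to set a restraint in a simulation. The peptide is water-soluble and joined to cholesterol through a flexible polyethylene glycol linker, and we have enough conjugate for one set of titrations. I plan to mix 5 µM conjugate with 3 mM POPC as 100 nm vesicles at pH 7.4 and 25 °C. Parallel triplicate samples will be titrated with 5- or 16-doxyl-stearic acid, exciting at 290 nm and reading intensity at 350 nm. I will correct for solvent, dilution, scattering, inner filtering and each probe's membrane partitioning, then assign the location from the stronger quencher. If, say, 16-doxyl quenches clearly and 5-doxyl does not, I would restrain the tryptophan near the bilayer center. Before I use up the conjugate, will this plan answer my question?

With 600 lipids per conjugate, the cholesterol should be almost entirely anchored in vesicles, with little crowding. Your corrections also cover the main optical artifacts and unequal probe uptake. But anchoring the cholesterol does not place the tryptophan in the membrane. A water-soluble peptide on a flexible PEG linker may spend most of its time in the water, and choosing the stronger of two membrane quenchers leaves no way to reach that answer.

Could a tryptophan outside the bilayer still be quenched? Collisions with dissolved probe should contribute little, since micromolar concentrations give too few encounters during a fluorescence lifetime of a few nanoseconds. However, these titrations commonly reach several hundred micromolar total probe, approaching a hundred molecules per peptide and a tenth or more of the lipid. That much fatty acid can change the surface charge and associate with the peptide. The doxyl group is also somewhat polar, and at carbon 16 the flexible chain can bring it back to the surface. Stronger quenching by that probe therefore need not mean deep burial, and a partition correction would not fix this.

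Your example would actually make me cautious. Nitroxides quench over about a nanometer, comparable to the separation between the two probes' nominal depths, and both move widely. A tryptophan in the core should usually be quenched appreciably by both. If you took a response to 16-doxyl alone as proof of burial, you could drag a soluble peptide into the bilayer center, and the simulation would show water defects and lipid distortions created by your restraint.

I suspect the tryptophan is mostly in water, though without the sequence I cannot be sure. Before adding any doxyl probe, record a blank-subtracted emission spectrum of one vesicle sample and compare it with unconjugated peptide in buffer. This consumes no conjugate. A clear shift from about 350 nm toward 330 nm would support insertion and justify the titrations. If the peak stays near 350 nm, save the material and leave the depth unrestrained.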